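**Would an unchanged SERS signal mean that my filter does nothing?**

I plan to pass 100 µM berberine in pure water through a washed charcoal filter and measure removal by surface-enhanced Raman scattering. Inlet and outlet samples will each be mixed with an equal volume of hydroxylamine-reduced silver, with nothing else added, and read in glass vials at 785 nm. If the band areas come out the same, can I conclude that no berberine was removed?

**Best answer**

The substance you're measuring also drives the step that makes it measurable. Formation steps often work best at middling doses, because excess brings competing effects, and then output stops tracking input. Lysine hydrochloride, used to quench the cross-linker glutaraldehyde, forms coloured product more slowly in large excess, probably because of the accompanying salt.

Your berberine has to aggregate the silver, and the inlet mixture, at 50 µM, is far beyond the best dose. The filter could remove four fifths of it without noticeably lowering the signal, and you'd reject a working filter.

So no, you can't. With berberine as sole aggregant, 10–100 µM gives a weak plateau, several times below a sharp peak near 1 µM, while 0.1 µM is undetectable. Measure each sample undiluted and at tenfold and fiftyfold dilutions, at equal times after mixing, and compare the dilutions at which they peak, refining between them. Follow the strength of the extinction band near 700 nm as a guide, since neither its mere presence nor a monolayer calculation locates the maximum.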